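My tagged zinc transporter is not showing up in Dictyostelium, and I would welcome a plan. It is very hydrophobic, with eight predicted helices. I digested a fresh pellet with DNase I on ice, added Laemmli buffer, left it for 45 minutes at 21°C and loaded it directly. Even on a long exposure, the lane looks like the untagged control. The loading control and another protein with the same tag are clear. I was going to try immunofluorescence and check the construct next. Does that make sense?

A quick diagnosis of heat-induced aggregation would send you back to repeat what you have already done. That concern arises when a very hydrophobic protein is warmed in sample buffer, even just to 37°C, and it calls for a fresh preparation at room temperature. Your fresh sample was incubated at 21°C and went straight onto the gel. There is no warming step to remove, so continue with your ordinary troubleshooting.

Stain tagged and untagged cells in parallel and image them with identical settings. Sequence the construct to verify that the coding region is intact and the tag is in frame. Check for the transcript by RT-PCR, including a control without reverse transcriptase.

If you see specific staining, concentrate on the blot by trying other extraction conditions and adjusting the transfer. If the construct is faulty or the transcript is missing, address that first. For now, record the protein as not detected by Western blot, since an empty lane alone cannot distinguish absence from low abundance or poor recovery.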